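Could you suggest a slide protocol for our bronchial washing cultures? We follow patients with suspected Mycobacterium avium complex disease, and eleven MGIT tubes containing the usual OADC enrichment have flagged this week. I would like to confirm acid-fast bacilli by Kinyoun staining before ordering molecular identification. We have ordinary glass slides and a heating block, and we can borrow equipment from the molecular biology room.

Borrow a UV-C crosslinker and use it after heat fixation. With heat alone, many bacilli leave in the rinses despite the albumin in your broth, and you risk false negatives. Irradiation makes that albumin hold them, without centrifugation or added adhesive.

1. Spread 30–50 µL thinly across a 1 cm circle and let it dry completely.
2. Keep the slide at 65°C for 2 hours.
3. Irradiate it face up and uncovered with about 2.1 J/cm². The time in seconds is 2,100 divided by the irradiance in mW/cm², so 3.5 mW/cm² needs 10 minutes. At least 4 hours under a closed cabinet's germicidal lamp also works.
4. Stain normally, maintaining containment because cells may survive.

Before doing patient slides, run triplicates from one tube at several exposure times, each beside a control covered with dark paper. Count 100 fields blind at 1,000× and keep the shortest time that leaves abundant, well-stained organisms. Check scanty cultures separately, since UV can weaken their staining.

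The background will be darker red. Stain uninoculated broth alongside, as the false-positive rate has not been established.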